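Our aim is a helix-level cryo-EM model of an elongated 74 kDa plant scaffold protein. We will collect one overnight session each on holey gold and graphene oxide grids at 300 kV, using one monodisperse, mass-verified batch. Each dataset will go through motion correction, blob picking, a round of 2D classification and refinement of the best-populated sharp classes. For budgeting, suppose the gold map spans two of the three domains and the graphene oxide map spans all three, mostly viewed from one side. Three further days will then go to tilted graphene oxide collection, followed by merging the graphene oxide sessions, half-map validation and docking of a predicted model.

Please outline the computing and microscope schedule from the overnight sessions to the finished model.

Would a two-domain map mean that every particle on gold lacks the third domain? It would describe only the populous classes chosen for refinement. The batch is full length, so the loss probably arises on the grid, perhaps at the air-water interface, and some molecules may escape it. Without a support, those could also lie in different orientations. Neither is assured, but looking costs only computing time.

Collect on days 1 and 2 and process separately through day 5. On days 6 to 9, return to the full gold stack, including rejects, remove the dominant partial classes and repeat 2D classification with more classes. Keep even sparse classes showing secondary structure and the third domain.

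If their views complement graphene oxide, merge them and spend days 10 to 12 on more untilted gold as needed. Otherwise, run a short tilt trial and extend it only if the map improves. Refine through day 18, validate half-maps and directional resolution, and finish docking around day 23.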